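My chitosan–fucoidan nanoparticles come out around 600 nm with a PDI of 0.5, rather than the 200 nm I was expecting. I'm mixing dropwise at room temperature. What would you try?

I'd first dilute both polymers and screen their mass ratio. A size of 600 nm with a PDI of 0.5 usually means aggregation, often because the mixture is too concentrated or too close to charge neutrality. Room temperature is fine.

Work through these in order:

1. Adjust concentration and ratio. Start with both at 0.5 mg/mL and make small batches at chitosan to fucoidan ratios of 5:1, 3:1, 2:1 and 1:1. Look for faint opalescence without flakes. If you need negative particles, try 1:3.
2. Control pH and salt. Dissolve chitosan overnight in about 0.2% acetic acid, adjust to pH 4.5 to 5, and dissolve fucoidan in pure water. Chitosan loses charge as the pH approaches 6.5, and PBS often causes clumping. Filter both stocks at 0.45 µm.
3. Improve mixing. Add the minor component into the excess one so the batch never passes through neutrality. Use a fine needle at about 0.5 mL/min, stirring at 700 to 1,000 rpm, then stir for another 30 minutes.
4. Use shorter chains. Low molecular weight chitosan, around 50 to 150 kDa and at least 80% deacetylated, generally gives smaller particles than medium or high grades.

The quickest diagnostic is to measure size and zeta potential on a fresh batch before any centrifugation. A zeta potential within about 15 mV of zero points to ratio or pH, and you want roughly +30 mV with chitosan in excess. Strongly charged but large particles point to concentration, mixing or chain length. If they only grow after pelleting, spin more gently onto a glycerol cushion or clean up by dialysis.

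Dilute DLS samples in filtered water at the same pH and inspect the distribution, since a few aggregates can hide a good 200 nm population.

If the screen gets you close, try 30 to 60 seconds of pulsed, low-power probe sonication on ice. Failing that, include TPP in the fucoidan solution at about one fifth of the chitosan mass, which often gives more compact particles. Remeasure the next day, aiming for a PDI below 0.3.

If the zeta potential stays positive even with fucoidan in excess, check the lot's sulfate and fucose content before adding TPP, since a powder sold as fucoidan can contain too little sulfated polymer to complex the chitosan.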